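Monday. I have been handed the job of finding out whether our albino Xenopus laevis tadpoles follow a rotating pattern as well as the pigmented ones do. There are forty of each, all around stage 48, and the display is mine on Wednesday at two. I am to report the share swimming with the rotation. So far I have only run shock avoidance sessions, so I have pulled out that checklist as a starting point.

My checklist says to feed beforehand and leave food in the arena. That supports learning, but here I need swimmers, and satiated tadpoles often barely move. Calling those failures would understate vision, and discarding them would waste my forty.

So both tanks go into clean, food-free medium on Tuesday at two, giving 24 hours without eating. I will cancel Wednesday's breakfast and feed once testing ends. The ideal duration isn't established, so I will start a few spares today and see whether they are active and healthy tomorrow.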